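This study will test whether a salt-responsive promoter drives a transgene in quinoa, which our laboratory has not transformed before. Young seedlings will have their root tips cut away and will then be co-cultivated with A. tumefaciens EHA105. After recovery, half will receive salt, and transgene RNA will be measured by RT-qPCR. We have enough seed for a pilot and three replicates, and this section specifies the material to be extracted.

Transient transcripts come from cells that receive and express T-DNA, and those cells can lie far from the cut. In young ice plant, removing the root tip helps EHA105 transformation, yet GUS staining appears mainly in cotyledons and is absent from roots. Extracting the wounded organ could thus give a false negative. That pattern has limited support and may differ in quinoa. Our pilot will therefore deliver constitutively expressed, intron-containing GUS under identical conditions, and we will stain whole seedlings. We will extract the organ that stains most consistently.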